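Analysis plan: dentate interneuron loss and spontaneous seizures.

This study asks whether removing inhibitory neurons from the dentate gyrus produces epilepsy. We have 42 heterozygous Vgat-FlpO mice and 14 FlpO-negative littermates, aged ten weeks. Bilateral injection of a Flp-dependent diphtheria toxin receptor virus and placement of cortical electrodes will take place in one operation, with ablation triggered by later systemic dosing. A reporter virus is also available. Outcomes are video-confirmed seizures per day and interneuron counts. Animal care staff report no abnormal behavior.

A quick comparison of carriers with negative littermates could credit ablation with seizures the carriers would have had anyway. After injection and implantation, half or more of Vgat-FlpO heterozygotes in a colony may seize without ablation, despite looking normal during earlier handling. Their rates can resemble those seen weeks after ablation. Evidence for this is limited and the cause is unsettled, so we will measure our own background.

1. Carriers will be randomized within litters to receptor virus plus toxin, receptor virus plus saline, or reporter virus plus toxin, with identical surgery. These groups form the primary comparison. Noncarriers will be reported separately, and a nonsignificant genotype difference will not count as equivalence.

2. After two weeks of recovery, every mouse will have at least one week of continuous video-EEG before dosing. At r seizures daily, the chance of seeing none in T days is exp(−rT). For r = 0.1, a week misses them about half the time, and more often if they cluster. We will extend the baseline if seizures are rare.

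3. Recording will continue through dosing and for at least four weeks afterward. Each week will be analyzed separately, because severe early clusters may subside and leave only a modest later excess.

4. The weekly effect will be the mean change from baseline in seizures per day among ablated carriers minus that among control carriers. The proportion seizing is secondary, since it may start high.

5. We will check whether control rates stay stable through dosing and whether baseline frequency predicts the response.

6. If mice seized at baseline, we will conclude at most that ablation worsened epilepsy. Cell counts will verify ablation but cannot establish why mice seized. We will also note that prolonged early seizures may contribute to later ones.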